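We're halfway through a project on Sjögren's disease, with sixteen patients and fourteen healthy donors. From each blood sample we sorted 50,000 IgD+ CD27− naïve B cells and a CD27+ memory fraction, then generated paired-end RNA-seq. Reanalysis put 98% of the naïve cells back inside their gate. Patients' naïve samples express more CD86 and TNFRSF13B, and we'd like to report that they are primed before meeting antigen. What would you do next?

First establish whether the patients' tubes contain more memory cells, which could raise both genes. Your 98% shows accurate sorting, but memory cells that passed the gate once will pass again.

1. Reconstruct receptors from each donor's reads and count mutations per sequence against germline, using the memory fractions as references.
2. Expect naïve receptors to be IgM/IgD and essentially unmutated. Isotype alone misses unswitched memory. A mutation or two is inconclusive, whereas memory receptors often carry ten or more. Remember that stray plasmablasts inflate read fractions.
3. Compare estimated contamination between groups. If it differs, refit your model with it included, or confirm the result in single cells before claiming priming.

You may find little. Naïve gates drawn on CITE-seq data can approach one-third memory, yet fluorescence sorts from healthy adults appear largely unmutated. That gap is unexplained and laboratories' results conflict, so rely on your own check.

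Consider additional CD20, CD21 and CD24 gates only if you demonstrate contamination. They discard many cells, leave disease confounding and have been evaluated only computationally, outside autoimmunity.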